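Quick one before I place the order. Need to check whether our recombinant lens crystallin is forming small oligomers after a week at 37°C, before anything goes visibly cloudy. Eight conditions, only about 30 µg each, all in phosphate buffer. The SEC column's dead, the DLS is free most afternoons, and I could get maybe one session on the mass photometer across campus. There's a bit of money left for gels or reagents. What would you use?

I'd spend the money on a cross-linker, 4 to 20% gels and a silver stain. Cross-linking followed by SDS-PAGE separates dimers and trimers, compares all eight conditions together and works in phosphate.

Use 2 µg per reaction at about 0.2 mg/mL with 0.5 mM fresh BS3 for 30 minutes at room temperature, then quench with 50 mM Tris. Titrate from 0.1 to 2 mM on unaged protein first, and run that control alongside, since chance collisions also produce ladders. Include uncross-linked samples with and without reductant to reveal disulfide-linked oligomers. Some gamma crystallins have very few lysines, so if yours is one, order blue native gels instead.

Before using up the samples, read them by DLS in a low-volume cuvette and recover them. It detects traces of large aggregate very well, but won't resolve monomer from dimer.

Save the mass photometer for the control and the two or three most interesting conditions. A 20 kDa monomer is below its usual range, dimers are borderline, and nanomolar dilution can break up weak oligomers.

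The exception is alpha crystallin, which already forms assemblies of several hundred kilodaltons. For that, skip the cross-linking and use DLS plus mass photometry.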